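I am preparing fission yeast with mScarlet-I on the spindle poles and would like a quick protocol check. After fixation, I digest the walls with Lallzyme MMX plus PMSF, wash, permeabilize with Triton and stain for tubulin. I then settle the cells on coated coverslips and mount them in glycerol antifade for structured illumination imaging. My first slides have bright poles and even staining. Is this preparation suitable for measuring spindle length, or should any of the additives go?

Best answer: Keep the preparation as it is, including the PMSF, and measure your spindles.

There is a reason to leave that inhibitor out when yeast must swell inside a hydrogel after very little proteinase K. In that setting, the protease contaminating Lallzyme seems to help break the protein connections that resist swelling. Your cells go onto coverslips in mounting medium and stay at their original size. They only need to admit antibodies, and your even staining shows that they do. Extra proteolysis would serve no purpose.

Collect z-stacks that contain both poles, using the same settings across samples. Register the channels with multicolor beads, and compare the reconstructions with the widefield images to catch artifacts. Locate the center of each pole, convert its coordinates to micrometers, and calculate the separation as √(Δx² + Δy² + Δz²). For a visibly curved spindle, trace the tubulin signal instead. Compare cells at the same mitotic stage, and summarize the lengths for each independent culture.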